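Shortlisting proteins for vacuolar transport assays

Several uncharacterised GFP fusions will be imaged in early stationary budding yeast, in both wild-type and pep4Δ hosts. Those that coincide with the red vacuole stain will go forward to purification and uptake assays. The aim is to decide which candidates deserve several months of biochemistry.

FM4-64 identifies vacuoles only after travelling from the cell surface, a trip reported to lengthen in early stationary phase.

1. Stain for 5 min at 2 µM, wash, and chase for 3 h. The log-phase 0.5 h risks shortlisting proteins that overlap dye elsewhere.

2. Count cleanly rimmed cells in each strain beside equally aged wild type. At this stage pep4Δ lags, and many cells keep surface and punctate dye at 3 h.

3. Advance candidates on dye overlap only where nearly all cells label cleanly. Otherwise, require overlap with a validated independent marker before purifying anything.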